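When candidates have different working ranges, one common setting flatters those nearest to it. Two things in today's reading show this.

RNA-making enzymes from bacterial viruses are usually tried in a slightly alkaline buffer inherited from the familiar T7 enzyme. Some peak sharply in weak acid, so their output is understated unless somebody steps through the pH range.

Pectate lyases, which break down plant cell walls, also vary widely in preferred acidity. Inject them all into leaves in one buffer, and a capable enzyme can seem inert. The answer is to profile each first, then test it where it works.

Now for my own job.

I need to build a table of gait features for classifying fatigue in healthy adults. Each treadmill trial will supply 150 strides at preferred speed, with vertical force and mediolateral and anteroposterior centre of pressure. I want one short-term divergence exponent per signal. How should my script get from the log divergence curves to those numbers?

A script invites one constant for all its inputs, even when they run on different timescales. My signals would be the enzymes, and a hard-coded window the buffer. A long window would flatten the fastest-finishing curve, and a short one would clip the others, so I might discard a useful feature. I can profile first too, although my aim is to cover each rise, not to maximise its slope.

The rise takes roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure, and longer for anteroposterior. I can't get that from their periods. I'll compute each curve out to its plateau and fit between its first crossings of 10% and 90% of the start-to-maximum height. The rule isn't proven more reliable, so I'll save overlays and rerun with slightly different thresholds and curve lengths.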